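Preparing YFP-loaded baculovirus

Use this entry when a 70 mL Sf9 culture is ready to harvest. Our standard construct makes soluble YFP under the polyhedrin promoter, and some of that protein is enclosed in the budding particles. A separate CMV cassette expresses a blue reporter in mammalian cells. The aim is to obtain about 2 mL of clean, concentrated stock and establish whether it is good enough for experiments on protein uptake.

The order matters most: never finish by routinely filtering the concentrate. Doing so can leave a stock with a nearly normal titre and very poor YFP delivery. Envelope damage is the probable reason, but has not been demonstrated.

1. Centrifuge the culture for 10 minutes at 4,000 × g to remove cells.
2. Put the dilute supernatant through 0.45 µm PVDF. Filtering now reduces contamination and preserves useful delivery, although some loss is possible.
3. Spin two 35 mL portions in sterile tubes for 90 minutes at 80,000 × g. Maintain aseptic technique, because no later step removes microbes.
4. Take up each pellet gently in 1 mL of ice-cold sterile PBS, pH 7.4, to limit shear.
5. Aliquot as it is, even if step 2 was missed. No membrane or flow rate is known to be safe at this stage.
6. Culture a sample, since sterility is not assured, and start again if it is contaminated.
7. Hold at 4 °C for no more than two weeks. For longer storage, add 5% glycerol and keep at −80 °C, confirming delivery after thawing.
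8. Apply serial dilutions to HEK293T cells and spin for 30 minutes at 600 × g. Run cytometry for YFP at 4–8 hours, when delivered protein peaks, and for blue reporter at 24 hours, which allows time for expression.
9. To standardise doses, compute transducing units per mL as (0.1 × cells)/(mL of stock producing 10% blue cells).
10. Vet any extra manipulation on a split stock at identical, non-saturating transducing units per cell. Dimmer YFP with the same blue signal indicates cargo loss. Bulk fluorescence is uninformative because leaked YFP still glows.
11. If packaging is in doubt, run a 20–60% sucrose gradient, where enclosed YFP should travel with the virions.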